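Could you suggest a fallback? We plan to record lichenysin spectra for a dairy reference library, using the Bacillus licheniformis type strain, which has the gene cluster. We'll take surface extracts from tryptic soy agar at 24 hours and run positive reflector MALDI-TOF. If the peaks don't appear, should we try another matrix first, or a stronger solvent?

Both options presume that the standard strain is competent for this job. Long-kept stocks can have unadvertised deficiencies, which look like technical failures. Fly workers meet this with a common ovoD chromosome, a breeding tool that is lethal with grainyhead mutations, probably because it disrupts that gene. Setting up more crosses gets them nowhere.

Changing reagents would probably be equally fruitless for you. That type strain shows no lichenysin, though the reason hasn't been established, and you could end up rejecting a good extraction.

A Bacillus reference strain can have the genes without the lipopeptide, so base the entry on measured products. Run a confirmed lichenysin producer in parallel, extracting with 50% acetonitrile and 0.1% trifluoroacetic acid. Scan m/z 800–3500, where your type strain should still show lichenicidins near 3021 and 3250. Keep surface extracts and supernatants separate: the related pumilacidins sit mainly on cells, while supernatants often show bacillibactin, which says nothing about species.

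Verify identity by protein fingerprinting, then sample LB, tryptic soy and glucose–glutamate cultures between 8 and 72 hours. If the producer works and your strain stays negative throughout, enter "not detected under these conditions" and take your lichenysin spectrum from the producer.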